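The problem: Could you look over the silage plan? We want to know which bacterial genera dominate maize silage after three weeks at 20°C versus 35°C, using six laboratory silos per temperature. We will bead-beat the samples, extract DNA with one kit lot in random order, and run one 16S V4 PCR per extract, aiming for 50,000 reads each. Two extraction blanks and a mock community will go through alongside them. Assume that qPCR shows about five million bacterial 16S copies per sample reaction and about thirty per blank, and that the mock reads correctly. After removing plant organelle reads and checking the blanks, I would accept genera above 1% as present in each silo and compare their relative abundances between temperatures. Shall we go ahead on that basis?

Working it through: My first concern with any 16S survey is whether reagents could supply the genera I report. Here the blanks hold about thirty copies against five million per sample reaction, or six parts per million. A genus at 1% represents about 50,000 copies, over a thousand times the whole blank. Kit contamination cannot plausibly reach that, even if the blanks yield plenty of reads after amplification. Leakage between samples is usually well below 1% too, and random order keeps handling from tracking temperature.

Would one PCR per extract be too noisy? With that many templates, chance sampling is negligible, and six silos per temperature capture the variation that matters. Bead-beating shears DNA, but V4 is short, and the method suits the tough walls of lactic acid bacteria. The correct mock argues against gross processing bias. Silage acids and plant phenolics could inhibit amplification, yet the sample extracts evidently amplify well.

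The primers also amplify maize chloroplast and mitochondrial DNA, which uses up reads. I would expect much of that DNA to have degraded after three weeks of fermentation. Even if it took 80% of the reads, I would retain 10,000, giving about a hundred for a genus at the threshold. That is ample for identifying the dominant groups.

Extraction also recovers DNA from dead bacteria, so early colonizers may leave a trace, and genera differ in their 16S copy number. Those points define what a 16S relative abundance means, but I am not claiming viable counts or activity, and neither undermines the comparison as posed. Fermentation will probably have advanced further at 35°C, which is part of the temperature effect at three weeks that I want to see. V4 may leave a few close relatives unresolved, without hiding a shift in the dominant groups.

None of these objections survives strongly enough to change the design, and I am confident it will answer the question. I will go ahead as written, accepting genera above 1% and comparing the six silos at each temperature.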